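A short stretch of native protein left on a fluorescent reporter can be enough for an antibody to bind. If that antibody is used to validate the reporter, both signals come from one molecule, and overlap whether or not expression is faithful.

Beside a killer yeast, another yeast may elongate without dying. Clearing, death stains and colony counts then all report no response, since none measures shape. In both cases, one flaw makes several readouts concur.

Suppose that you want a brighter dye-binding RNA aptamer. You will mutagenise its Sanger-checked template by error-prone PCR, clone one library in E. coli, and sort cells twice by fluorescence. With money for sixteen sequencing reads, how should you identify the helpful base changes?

Clones from one pool may also concur for a single irrelevant reason.

| Case | Agreeing evidence | Common dependence |
|---|---|---|
| Reporter | Two signals | One molecule |
| Yeast | Three negatives | Inhibition or death |
| Aptamer | Many bright clones | One starting library |

In protein libraries, a minor template variant can dominate before selection, probably through bottlenecks, making a neutral change look repeatedly successful on different backgrounds. Suspect this for aptamers too. Unlike the other cases, it calls for a different sample, and the assay can stay the same.

Because the template cannot establish starting frequencies, save unsorted cells. Sequence four random clones selected only for the plasmid, and twelve retested winners. Treat changes in both as probable background, and test candidates individually in a clonally purified parent.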